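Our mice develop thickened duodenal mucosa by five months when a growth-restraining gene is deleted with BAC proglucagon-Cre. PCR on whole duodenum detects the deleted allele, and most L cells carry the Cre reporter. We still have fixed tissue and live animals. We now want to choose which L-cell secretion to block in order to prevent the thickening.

Deletion bands and reporter signal arise from any lineage that ever expressed Cre. Here that includes epithelial cells, E, and hormone-negative villus mesenchymal cells appearing postnatally, M. Specificity is therefore labelled GLP-1 cells divided by (E + M). Your measurements never isolate M, yet M might drive the thickening without any L-cell secretion.

To obtain M, stain adult sections for GLP-1, vimentin and α-smooth muscle actin, and count labelled, hormone-negative spindle cells throughout the lamina propria. Endocrine, neuronal and leukocyte markers cannot identify them. If isolated stroma expresses and recombines your gene, reproduce the thickening with an epithelium-restricted driver before choosing a blocker.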